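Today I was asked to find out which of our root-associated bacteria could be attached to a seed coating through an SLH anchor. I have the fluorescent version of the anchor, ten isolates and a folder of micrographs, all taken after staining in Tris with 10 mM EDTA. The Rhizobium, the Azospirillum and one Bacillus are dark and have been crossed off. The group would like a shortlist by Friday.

EDTA can take ligands off a cell while opening its wall, because it sheds lipopolysaccharide and unsettles S-layers. Our coating will meet cells with those layers in place, so I cannot accept the crossings-out yet.

I'll split all ten cultures, even the unlikely Gram-negatives, and stain them with and without EDTA beside tag-only controls. Any isolate whose intact, untreated cells label specifically makes the shortlist, even if EDTA abolishes the signal. Darkness in both portions means no detectable binding. There is little evidence on how often this matters, so I won't guess which isolates to skip.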